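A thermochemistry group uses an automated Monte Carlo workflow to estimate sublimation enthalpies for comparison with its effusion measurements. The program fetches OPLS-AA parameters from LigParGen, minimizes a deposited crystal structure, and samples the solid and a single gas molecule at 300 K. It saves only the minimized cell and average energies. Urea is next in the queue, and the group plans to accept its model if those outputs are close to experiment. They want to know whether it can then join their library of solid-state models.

**1. Could urea meet both criteria with an unsuitable model?**

Yes. Despite the shared name, LigParGen and tabulated OPLS-AA amount to different force fields, because one calculates charges for the molecule and the other looks them up by atom type. LigParGen's urea is much more polar, which appears to drive the room-temperature crystal into a dense amorphous state. Minimization supplies no thermal motion to reveal this, and the disordered solid binds strongly enough to give a convincing energy. Monte Carlo uses the same energy function, so changing the sampler cannot repair it.

**2. What should the group do before trusting an energy?**

They should compare generated and tabulated charges on the hydrogen-bonding atoms and add a tabulated control. Above all, they must save and inspect configurations. Since small Monte Carlo moves may leave a crystal trapped, they should also run at least 10 ns of constant-temperature, constant-pressure dynamics on about 5 × 5 × 5 periodic cells, with all three lengths varying separately.

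An acceptable crystal retains its packing, with equivalent axes sharing a mean, even if somewhat too dense. An ordered one with persistently split axes is distorted. A disordered sample is molten if its molecules move, and amorphous if they neither migrate nor reorient. Only with order established should they compare the magnitude of E(crystal)/N − E(isolated molecule) with experiment, where E is mean potential energy and N counts the molecules.

**3. What else is required for admission to the library?**

They should probe trapping with a second polymorph and hotter runs, which cannot give melting points because periodic crystals superheat. They should also test dilute through supersaturated solutions with one water model, obtaining densities, radial distribution functions and diffusion coefficients (one-sixth of the mean-square displacement slope from dynamics). Overly dense, slow solutions suggest overbinding. Admission requires passing in both environments. Support for the collapse comes only from brief urea simulations, so other LigParGen entries should be tested individually before being judged.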